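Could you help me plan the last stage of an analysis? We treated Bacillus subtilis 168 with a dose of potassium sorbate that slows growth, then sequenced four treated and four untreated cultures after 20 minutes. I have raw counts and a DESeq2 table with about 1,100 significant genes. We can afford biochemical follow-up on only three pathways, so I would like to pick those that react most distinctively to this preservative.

Before choosing, find out how far each gene normally moves. This is its transcriptional plasticity (TP). Raw fold changes partly reflect it, so you could spend all three assays on stress pathways that react to everything and miss a constrained pathway pushed well beyond its usual range.

1. Collect public B. subtilis counts, aiming for roughly 600 to 900 samples. Diversity of conditions is essential. Without it, skip the adjustment.

2. Discard genes under 150 bp, normalize by trimmed mean of M-values, and convert to reads per kilobase per million (RPKM).

3. Exclude genes unexpressed in more than 1% of samples or in the bottom 1% for Shannon diversity across samples. Exclude samples with more than 5% of genes unexpressed.

4. Compute each gene's mean and standard deviation of log2(RPKM + 1). Fit standard deviation against mean with LOESS (span 0.7, degree 1). Add the average fitted value to each residual to get TP.

5. Retain your genes with adjusted P < 0.05 and a TP value. Proceed if absolute log2 fold change (LFC) has a positive Spearman correlation with TP and enough genes remain for stable fits.

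6. Remove that trend, which is the decisive step. For induced and repressed genes separately, fit log10|LFC| against log10(TP) with LOESS (span 0.5, degree 1). Calculate sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.

7. Confirm that absolute scores are now nearly uncorrelated with TP, revisiting the span otherwise. Known regulons should score more evenly.

8. Run preranked enrichment on descending scores, then on the same genes' LFC. At adjusted P < 0.1, mark pathways as gained, lost, or consistent. Gains should lean toward low TP and losses toward high TP.

Choose from the gained and consistent pathways. Lost ones may still respond, just no more than expected. Pathway-level evidence for this approach is limited, so your assays are the real check. Report a Wald ranking too, since the adjustment has not been shown to beat it.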